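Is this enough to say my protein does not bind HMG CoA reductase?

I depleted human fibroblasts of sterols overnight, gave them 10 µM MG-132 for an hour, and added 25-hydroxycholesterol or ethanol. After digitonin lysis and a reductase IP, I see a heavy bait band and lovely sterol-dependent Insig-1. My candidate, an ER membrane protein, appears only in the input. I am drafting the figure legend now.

"Does not bind" could be wrong, because you have shown only that binding is undetected in proteasome-inhibited cells. MG-132 can boost reductase and Insig-1 recovery while reducing a real partner, UBIAD1. The evidence is narrow, so check your own protein. Give depleted cells vehicle or 1 µg/ml 25-hydroxycholesterol for just 45 minutes without MG-132, alongside your inhibited pair. Omit geranylgeraniol and extra mevalonate, and use more cells if bait is scarce. Compare background-subtracted partner signal per unit of precipitated reductase, confirming that sterol raises both Insig-1 and UBIAD1 in the uninhibited pair.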